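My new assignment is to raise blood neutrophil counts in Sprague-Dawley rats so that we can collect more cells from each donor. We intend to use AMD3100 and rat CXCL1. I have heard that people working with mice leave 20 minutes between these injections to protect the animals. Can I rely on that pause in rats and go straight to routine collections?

I should keep the pause and test it in a few rats first. Without it, the pair quickly kills C57BL/6 marrow chimeras, wild-type controls included, although experience varies from one laboratory to the next. Those mice appear unharmed by 5 mg/kg intraperitoneal AMD3100 followed 20 minutes later by 40 µg/kg intravenous CXCL1. That gives me a usable mouse schedule, though another interval might serve as well. Rats may share the danger, the tolerance, both or neither.

The second drug buys a little under twice the count from CXCL1 alone in mice, so I should drop it if one agent fills our tubes.

I'll agree on rat doses and humane endpoints with our veterinarian, then compare the spaced pair with vehicle and each agent by our intended routes. Someone will stay with the animals throughout, and we'll count neutrophils before dosing and hourly for three hours. Routine collections will use the pair only if the rats remain healthy and yield more than with either drug alone. Failing that, I'll revise the regimen and pilot again.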